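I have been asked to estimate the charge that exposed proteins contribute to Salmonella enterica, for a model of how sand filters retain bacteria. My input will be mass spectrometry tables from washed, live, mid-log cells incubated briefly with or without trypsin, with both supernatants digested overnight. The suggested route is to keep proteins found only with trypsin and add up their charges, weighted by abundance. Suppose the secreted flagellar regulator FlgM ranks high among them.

A quick sum would assign charge to the surface from proteins that need not be there. In live Salmonella enterica, secreted FlgM appears after trypsin treatment while going undetected in digested controls, for reasons still unresolved. It therefore survives subtraction wherever it resides.

I will first compare all known secreted proteins across the two tables. Those recovered similarly can be subtracted normally. Those seen only with trypsin get reported as protease-dependent recovery, with location unassigned. My charge estimate will use candidates confirmed independently, for example by antibody labelling of intact cells, and FlgM stays out until it passes.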